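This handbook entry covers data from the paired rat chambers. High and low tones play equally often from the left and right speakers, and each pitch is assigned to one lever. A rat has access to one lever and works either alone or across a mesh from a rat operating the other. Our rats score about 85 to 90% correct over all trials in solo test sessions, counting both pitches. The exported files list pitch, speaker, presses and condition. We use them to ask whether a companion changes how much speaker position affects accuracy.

1. Record the overall solo accuracy and accept the baseline. A rat that carries a two-choice habit into this task and presses for every tone scores 50% with either speaker, which erases any compatibility effect. With balanced pitches, accuracy is (H + 1 − F)/2, where H and F are press rates for its own and the other pitch. At 85%, H exceeds F by 0.7, so our rats already withhold and need no retraining.
2. Mark trials as compatible when the tone comes from the side of its assigned lever. This keeps the coding identical across conditions.
3. Calculate compatible minus incompatible accuracy for each rat and condition. Findings differ among labs, so use these values to check what holds in our colony.
4. Fit a binomial mixed model with compatibility, condition, their interaction and a random effect for rat, because outcomes are binary and repeated within animals. The interaction estimates the change with a companion.
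5. Run a matched nonsocial control before describing that change as social, since a companion also supplies a spatial reference.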